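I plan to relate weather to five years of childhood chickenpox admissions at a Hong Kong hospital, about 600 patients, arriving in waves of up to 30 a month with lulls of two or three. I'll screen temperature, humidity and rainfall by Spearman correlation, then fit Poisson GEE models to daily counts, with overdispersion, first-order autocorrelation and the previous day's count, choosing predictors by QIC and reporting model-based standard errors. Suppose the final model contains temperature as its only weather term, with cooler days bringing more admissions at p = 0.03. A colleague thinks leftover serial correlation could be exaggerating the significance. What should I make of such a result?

At face value, cooler days bring more admissions, which is plausible for chickenpox, and your autocorrelation and previous-day terms appear to deal with dependence.

Those terms, however, have very short memories. You average only about 0.3 admissions a day, so yesterday's count, usually zero, says little about whether a wave is under way. A daily correlation of, say, 0.15 vanishes within a few days under a first-order model, whereas chickenpox has a roughly two-week generation interval and your waves last months. Temperature also changes slowly, so any wave falling in a cool season gets counted as many nearly independent pieces of evidence. Overdispersion scaling does not repair that, and model-based standard errors assume that the correlation structure is right.

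There is also little margin. A p of 0.03 corresponds to z of about 2.17, so a standard error just 11% larger removes significance. Weeks of unmodelled correlation could plausibly double it, and selecting predictors adds further optimism.

I would refit with seasonal and long-term splines, school terms, admissions summed over preceding weeks, and temperature lagged by two to three weeks. Then inspect residual correlation over a couple of months and use a block bootstrap with blocks long enough to span a wave. Sandwich errors from only five yearly clusters would be unreliable.

Your colleague is very likely right. The p-value is probably too small, and this result would not establish a temperature effect.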